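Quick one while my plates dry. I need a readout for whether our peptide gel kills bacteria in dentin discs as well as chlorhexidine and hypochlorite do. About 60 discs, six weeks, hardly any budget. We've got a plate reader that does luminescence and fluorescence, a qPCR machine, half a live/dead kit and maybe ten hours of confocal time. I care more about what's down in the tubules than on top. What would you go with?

I'd use colony counts from dentin drilled out at two depths, and save the confocal for a few supporting images. Counts are cheap, cover several logs of killing, and compare these agents more fairly than live/dead staining, since peptides and chlorhexidine act on membranes while hypochlorite can destroy the bacterial signal.

Use 12 discs each for peptide, blank gel, 2% chlorhexidine and about 3% hypochlorite, leaving 12 for a pilot and saline and sterile controls. Open the tubules with 17% EDTA alone, sterilize, and start a three-week infection now. Check pilot discs in week two for deep colonization, aiming for at least 10,000 CFU per sample, and centrifuge bacteria in if it's poor.

After equal contact times, rinse and neutralize, because carryover is the easiest way to get a false kill. Dey-Engley broth covers chlorhexidine and hypochlorite, but check that it stops your peptide by spiking about 100 CFU into a neutralized extract. Scrape off the surface biofilm, then drill slowly to roughly 200 and 400 µm with a fresh sterile bur for each layer. Collect into preweighed tubes, weigh, vortex with glass beads in 1 mL, and spot-plate dilutions. Report log CFU per mg, and decide beforehand what counts as equally good, say a confidence interval excluding more than one log worse.

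Split two or three discs per group before drilling and stain one half for confocal. That fits your ten hours and shows where the survivors sit. Include a sterile hypochlorite-treated disc, since hypochlorite, especially with EDTA, may make dentin itself stain red and exaggerate killing in the images.

If plating becomes the bottleneck, ATP luminescence on the same powder is quicker, though it costs reagent and misses small numbers of survivors. If your reader also does absorbance at 37°C, time to regrowth against a dilution series is nearly free. I'd skip qPCR, which also counts DNA from dead cells. Whichever you use, incubate the leftover powder in broth to catch survivors behind any blank plates.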